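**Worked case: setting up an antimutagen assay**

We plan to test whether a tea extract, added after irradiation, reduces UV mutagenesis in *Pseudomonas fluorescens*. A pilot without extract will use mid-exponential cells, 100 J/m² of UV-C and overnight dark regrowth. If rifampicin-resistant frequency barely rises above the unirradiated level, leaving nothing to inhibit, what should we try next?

A weak result at one strong setting is ambiguous, because output that peaks midway is low on both sides. Porous polymer beads made by dispersing oil in water, for example, have tiny pores with either too little oil or too much. Here the UV may be excessive, probably killing potential mutants, and a usable strain could be abandoned as lacking the error-prone polymerase Pol V.

Try less UV before changing strains. Even pseudomonads with several Pol V operons can respond poorly at 100 J/m² yet strongly at 5 J/m². Repeat the pilot at 0, 2, 5, 10, 20 and 100 J/m², counting survivors immediately. Extend downward if 2 J/m² works best, and test the extract at a dose with clear induction and good survival.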